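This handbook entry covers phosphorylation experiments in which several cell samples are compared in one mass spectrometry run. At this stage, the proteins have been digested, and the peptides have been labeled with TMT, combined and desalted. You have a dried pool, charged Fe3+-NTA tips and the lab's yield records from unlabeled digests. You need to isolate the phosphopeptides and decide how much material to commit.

1. **Make a mild loading buffer.** Bring 250 µL of glacial acetic acid to 50 mL with water, adding no acetonitrile. Confirm that this 0.5% solution is near pH 3.0. This step matters most. Although TMT does not modify phosphates, tagged phosphopeptides can escape under conditions that retain untagged ones, including 6% acetic acid.

2. **Load a pilot.** Dissolve equal portions of labeled pool in the mild and customary buffers, and apply them to tips equilibrated to match. Records from unlabeled digests cannot predict these yields.

3. **Wash after binding.** Use 1% trifluoroacetic acid in 80% acetonitrile to remove nonspecific binders, followed by 0.5% acetic acid. Save the flow-through and washes, because they hold whatever escaped.

4. **Elute and desalt.** Use 200 mM ammonium dihydrogen phosphate, which displaces the phosphopeptides.

5. **Re-enrich the saved fractions.** Dry and desalt them first, so that leftover wash solution cannot interfere, then load in the mild buffer.

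6. **Measure recovery.** Compare identifications, specificity and precursor areas of shared peptides. Calculate E/(E+F), where E is a peptide's area in the first eluate and F its area in the second. Specificity shows only purity, and reporter ratios conceal losses shared by all channels.

7. **Use standards for an absolute figure.** The formula is optimistic because it misses peptides that never bind. Comparing TMT-labeled standards added before and after enrichment captures that loss.

8. **Budget and run the main sample.** Using the better buffer, multiply your customary input by unlabeled recovery divided by labeled recovery. If labeling halves recovery, you need twice the input.

Support for this recipe is limited to human cell digests, six-plex TMT and homemade silica tips, and 0.5% may not be optimal. Test TMTpro and other resins separately. TiO2 also loses labeled phosphopeptides, but needs its own conditions. Samples enriched before labeling need no change.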